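When does a result belong to the batch? A repeatedly cultured virus stock can grow worse than another at the same infectious dose, probably because it contains defective particles that the dose measurement misses. One lot of the respiration inhibitor antimycin A can halt heart-derived cells that other lots leave dividing, for unknown reasons. In each case, something absent from the description changes the outcome, and the named strain or drug takes the blame.

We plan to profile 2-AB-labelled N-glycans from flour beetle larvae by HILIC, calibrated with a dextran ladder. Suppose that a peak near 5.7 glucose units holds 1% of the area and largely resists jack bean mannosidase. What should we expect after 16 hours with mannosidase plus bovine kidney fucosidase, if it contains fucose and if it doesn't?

This test likewise treats one biological preparation as one ingredient, so any passenger's work will be misattributed. The fucosidase corresponds to the virus stock, and its likely passenger is β-N-acetylglucosaminidase, at up to about 0.2%. Mannosidase resistance suggests a terminal GlcNAc cap, since core fucose doesn't protect mannose arms. An overnight digest probably gives the contaminant time to remove that cap. Depending on the lot, then, the peak may vanish in either case.

Its disappearance cannot justify calling it fucosylated. Run glucosaminidase on its own aliquot, where a singly capped glycan should move from 5.7 to about 5.2. Because losing fucose gives a similar shift, check the mass as well: fucose adds 146.06 Da and GlcNAc 203.08 Da. Until then, leave the peak out of the fucosylated total.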